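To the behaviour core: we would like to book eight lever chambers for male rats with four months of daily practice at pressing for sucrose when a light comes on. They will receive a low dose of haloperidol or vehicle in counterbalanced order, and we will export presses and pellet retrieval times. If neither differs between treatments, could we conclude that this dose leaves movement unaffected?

Both of your exports describe actions that the animals have repeated thousands of times on a signal, while your conclusion covers everything they do. Such routines can hold up under a degree of dopamine blockade that already reduces self-initiated movement, probably because long practice lessens their dependence on dopamine.

Pressing is plainly one of these routines, but so is fetching the pellet, which makes it a poor independent control. Any error would thus be towards missing suppression, and you could label a dose harmless to movement when the rats are walking about less. This happens with sulpiride in touchscreen-trained mice. For rats on levers it is only a suspicion, particularly as reported drug effects on lever pressing are often larger.

Your null result would show that trained performance was preserved. It would establish neither normal movement nor an inactive dose, since spontaneous activity may give way first. Please book the chambers fitted with activity beams, and record them in both drug and vehicle sessions. Divide each beam's count by session duration, and analyse the lever end, far end and magazine separately. If the suspicion is right, rates should fall even away from the lever while retrieval times hold. Describe locomotion as spared only if those rates hold too.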